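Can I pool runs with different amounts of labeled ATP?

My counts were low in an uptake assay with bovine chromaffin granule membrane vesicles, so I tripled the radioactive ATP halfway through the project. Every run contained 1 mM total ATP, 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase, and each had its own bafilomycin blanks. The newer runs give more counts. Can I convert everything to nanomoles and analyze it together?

Best answer: Yes, the ordinary specific activity correction is all you need.

Adding ATP causes trouble in these vesicles when the total concentration changes. The chloride level that gives the most uptake rises with ATP, so a buffer suited to one concentration can underactivate or inhibit transport at another, and chloride has to be titrated again. Your total stayed at 1 mM, however. You changed only the labeled fraction, so the optimum has not moved, and 5 mM chloride suits both sets of runs.

For each run, count a known volume of the reaction mix and divide by the nanomoles of ATP it contains, remembering that 1 µL of a 1 mM solution holds 1 nmol. Then calculate:

Uptake in nmol/mg = (sample counts − bafilomycin blank counts) / (counts per nmol × mg protein).

Use each run's own blanks, because background counts also grow with the amount of label. Then pool values from matching incubation times, keeping track of which vesicle preparation each came from, as you normally would.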